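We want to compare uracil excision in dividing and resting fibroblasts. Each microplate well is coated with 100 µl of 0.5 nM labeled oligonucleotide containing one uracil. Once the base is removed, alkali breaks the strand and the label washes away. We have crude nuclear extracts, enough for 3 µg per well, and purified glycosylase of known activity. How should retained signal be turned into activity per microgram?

If each accessible lesion is removed at a rate proportional to activity x, intact substrate declines exponentially. After a fixed incubation, the signal is y = A·exp(−Bx) + C. Fit this to the standards and invert it, avoiding the plateau: x = −ln[(y − C)/A]/B.

This assumes equally accessible DNA in samples and standards. Yet each well holds at most 50 fmol, and extract brings many DNA-binding proteins. If only a fraction f stays exposed, signal loss becomes fA[1 − exp(−Bx)]. Adding extract raises x but lowers f, so apparent activity can be weak and then fall, typically above roughly 0.5 µg. Coverage is an inferred explanation, and the threshold depends on the setup.

Because one reading cannot separate f from x, we must keep f near one by offering those proteins other DNA. Include 1 µg/ml herring sperm DNA, with 100 mM NaCl, in every sample and standard. Then dilute each extract serially, confirm that x is proportional to protein, and compare the slopes.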